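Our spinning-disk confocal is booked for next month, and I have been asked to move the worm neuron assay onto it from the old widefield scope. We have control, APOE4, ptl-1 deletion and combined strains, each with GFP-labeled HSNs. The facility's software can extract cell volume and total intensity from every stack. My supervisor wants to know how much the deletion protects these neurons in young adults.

Make proximal axon shape the main readout, and check it against bagging. That is what I'll propose, because better optics cannot stop the deletion itself from making somas look large and dim.

My stacks must span soma to vulval muscles in 80–100 day 3 adults per strain, all given FUdR from mid-to-late L4 to prevent distortion by internal larvae. With names hidden and stacks consistently oriented, I'll accept a direct ventral run or an anterior run with one ventral turn. I'll flag additional right-angle bends, unusual diagonals and anterior hooks, trace lengths, and test flagged proportions by chi-squared.

It would be tempting to discard these as miswiring, but they become commoner with adult age. L4 and day 1 stacks will test that here.

A second column will hold blebbing, beading and absences, which sometimes track dysfunction too. Both mutations' dimming of GFP means any vanished soma needs a Nomarski check.

Support so far is one laboratory's epifluorescence scoring, so my confocal scores must rank strains much as bagging does in fertile siblings.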